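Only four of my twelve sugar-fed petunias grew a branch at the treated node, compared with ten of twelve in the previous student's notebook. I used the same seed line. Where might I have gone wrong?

My first suspect is that less sugar reached your buds, though you may have done nothing wrong. With twelve plants each, that gap is suggestive, but chance could have exaggerated it.

Start by comparing controls, if you both ran them. If yours also branched less, look at the plants and growing conditions. If they match, look at delivery.

For delivery, check the sugar, concentration, distance from the bud and volume taken up against the notebook. If you used a wick or needle, drying or blockage can stop it within days, so keep it sealed, weigh the reservoir daily and replace stalled feeds. From about 300 mM, sugar can crystallize even on a covered wick, so if you find crusts, try feeding through a cut petiole immersed in the solution. Food dye in a spare plant will show whether liquid reaches the node.

As for the plants, match their age and node position, and find out whether the previous student removed the tip or any leaves, since decapitation strongly releases buds. Low light, crowding and low nitrogen or phosphorus all suppress branching, so match season, spacing and fertilizer too.

Scoring could also differ. Use the same day and minimum branch length, and give your eight nonresponders another week in case they are just slow.

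If nothing stands out, repeat with about twenty plants each on sugar and water, measuring bud length every two days. Decapitate a few extras to show that those buds can grow.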